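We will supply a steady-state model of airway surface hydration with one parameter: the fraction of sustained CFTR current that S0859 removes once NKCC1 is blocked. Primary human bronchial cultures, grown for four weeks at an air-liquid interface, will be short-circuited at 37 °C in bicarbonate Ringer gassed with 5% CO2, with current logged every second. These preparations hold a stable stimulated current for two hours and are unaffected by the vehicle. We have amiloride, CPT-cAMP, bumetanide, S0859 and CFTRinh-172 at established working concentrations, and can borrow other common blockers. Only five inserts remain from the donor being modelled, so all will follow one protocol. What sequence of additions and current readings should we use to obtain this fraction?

The model needs a steady-state fraction, so each reading has to come from a plateau. Because the fraction applies once NKCC1 is blocked, I take its denominator to be the CFTR current remaining after bumetanide. Bumetanide must therefore precede S0859, and CFTRinh-172 must come last to define zero CFTR current in the same insert.

Rundown or a solvent effect could masquerade as inhibition, but these cultures hold their current for two hours and ignore the vehicle. Spending any of the five inserts on a time control would add little. Sodium absorption is dealt with by keeping amiloride present throughout.

I could borrow acetazolamide, since carbonic anhydrase also supplies bicarbonate. However, that supply belongs to the tissue being modelled, and removing it would change the fraction. S0859 is not perfectly selective, which would matter if I equated its effect with one transporter, but the parameter is defined by what the drug removes. Using the pre-stimulation current as zero would be a real error, because CFTR may already be active then.

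Timing is the remaining concern. After bumetanide, cell chloride takes time to settle, and any unfinished decline would be credited to S0859. After S0859, the current could dip and partly recover as cell pH and other anion supplies adjust. The lowest point would then overstate the sustained effect.

I would add apical amiloride, then CPT-cAMP, basolateral bumetanide, basolateral S0859 and finally apical CFTRinh-172, without washouts. I would allow roughly 20 minutes for stimulation, 25 for bumetanide, 35 for S0859 and 15 for the final block, averaging the last two minutes of each plateau. The fraction is the bumetanide plateau minus the S0859 plateau, divided by the difference between the bumetanide and CFTRinh-172 plateaus, calculated per insert and reported as a mean with its spread. My one precaution is to require five minutes of flat trace before each addition, extending the wait within the two-hour window if needed. I am confident this measures the intended quantity, though its precision will depend on how much current survives bumetanide.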